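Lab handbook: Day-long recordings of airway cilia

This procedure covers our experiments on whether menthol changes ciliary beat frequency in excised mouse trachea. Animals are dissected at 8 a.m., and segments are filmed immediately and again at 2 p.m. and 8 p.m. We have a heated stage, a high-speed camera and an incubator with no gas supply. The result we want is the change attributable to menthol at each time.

A quick before-and-after comparison would blame menthol for changes that untreated tissue also shows. Cilia slow over hours without glucose and accelerate by roughly a third with it.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. Potassium supports the first two hours, and glucose extends beating to twelve. No added calcium, magnesium or buffer is needed unless your question depends on calcium or controlled pH.
2. Use this solution from dissection onward, since cold plain saline immediately stops many cells.
3. Hold segments at 37–37.5 °C without CO₂. Hours of refrigeration can cost about half the beating cells.
4. At each time, subtract the frequency of a vehicle-only segment from that of the same mouse's menthol segment. This accounts for the shared rise.
5. Count beating cells and track 1 µm beads, because a few survivors can beat normally while moving nothing.
6. Before starting, run a twelve-hour pilot beside L-15 with 10% fetal bovine serum. Evidence for the recipe is thin, so check flow, viability and pH.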